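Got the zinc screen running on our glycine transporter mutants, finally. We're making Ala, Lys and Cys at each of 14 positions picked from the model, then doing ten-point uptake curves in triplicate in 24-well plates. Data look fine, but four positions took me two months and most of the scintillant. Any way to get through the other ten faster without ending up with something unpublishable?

Yes, make only the alanine at each remaining position, and screen before running full curves. Alanine tests whether the side chain is needed. Lysine can repel zinc from a distance, and cysteine can create a new contact, so both are better kept for follow-up.

Test each mutant in triplicate with no zinc, the wild-type IC50 and ten times that. This takes 90 wells, against 900 for your current plan, plus wild-type and background controls in each run. Repeat on three independent days, and decide beforehand what earns a full curve, say an estimated threefold shift. Check the design first by seeing whether those concentrations alone pick out the hits in your existing data.

Make all ten constructs together and transfect them in parallel. To save scintillant, lyse in about 200 µl and count in minivials with 2 to 3 ml of a compatible cocktail. If you have a plate scintillation counter, 96-well plates save more, though they need some optimising.

A replicated alanine scan with full curves for the hits is a standard, publishable design. Report every position with its uptake relative to wild type. Where uptake is too low to measure inhibition, try a gentler substitution, such as Asn for Asp or Gln for Glu. Where alanine is silent, don't assign a ligand from Lys or Cys shifts alone. Some sites do tolerate losing a ligand, so check those positions against a zinc-bound structure if one exists.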